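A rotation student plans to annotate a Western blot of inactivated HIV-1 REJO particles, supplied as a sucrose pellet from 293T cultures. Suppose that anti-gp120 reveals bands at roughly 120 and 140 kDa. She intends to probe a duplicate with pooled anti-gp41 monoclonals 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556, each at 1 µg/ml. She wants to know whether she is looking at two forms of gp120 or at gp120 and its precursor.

A specialist would notice that the whole assignment rests on this particular pool, which stains neither doublet band in 293T-derived REJO even though another gp41 antibody stains one of them.

Question 1. If the pool gives intense free gp41 and nothing at 140 kDa, may she label both bands gp120?

She may not. Intense free gp41 establishes that some Env has been cleaved, but it does not establish that the pool can detect precursor at the amount loaded. In this material, 2F5, which recognizes the membrane-proximal external region of gp41, weakly stains the very band that the pool leaves blank. The reason for the disagreement is unsettled.

Question 2. What should she add to the experiment?

Above all, she should probe a parallel membrane with 2F5 at 2 µg/ml. She should expect staining of free gp41, a weak signal near 140 kDa and none near 120 kDa. To check the assignment, she should put Env-free particles and known gp160 beside her sample on each membrane, adjusting the gp160 until its anti-gp120 signal equals that of the upper band. Comparable 2F5 staining of the standard and upper band, absent from the Env-free lane, supports precursor. Should the pool stain that matched standard while missing her upper band, its negative result would weigh against precursor.

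Question 3. If the controls support precursor, how should she annotate the figure?

The likeliest reading is gp160 above and gp120 below. However, a little precursor running with a more abundant gp120 glycoform could also give an upper band that reacts with 2F5. She should therefore avoid calling it pure gp160 or turning the band ratio into a percentage of cleavage. She should mark the lower band as likely gp120 and the upper as probably containing uncleaved gp160, and show the 2F5 panel alongside.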